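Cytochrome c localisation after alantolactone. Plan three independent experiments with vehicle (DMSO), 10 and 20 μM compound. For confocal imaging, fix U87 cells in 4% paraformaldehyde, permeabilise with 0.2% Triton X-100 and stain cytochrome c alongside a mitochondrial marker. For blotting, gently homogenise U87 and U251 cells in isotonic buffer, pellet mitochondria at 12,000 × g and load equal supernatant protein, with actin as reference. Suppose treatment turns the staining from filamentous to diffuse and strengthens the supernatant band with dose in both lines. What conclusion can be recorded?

Record that alantolactone causes cytochrome c release from mitochondria into the cytosol, increasing with dose in U87 and U251 cells, consistent with engagement of the intrinsic apoptotic pathway.

Filamentous staining reflects cytochrome c held within mitochondria, while diffuse staining away from the marker indicates escape. The 12,000 × g spin removes mitochondria, so a stronger supernatant band relative to actin means more soluble cytochrome c. Could homogenisation have caused the leak? It would have to rupture treated mitochondria preferentially despite gentle, isotonic handling, and the imaged U87 cells show the same shift without ever being homogenised. Breakage is therefore an unlikely explanation, and the two methods support the same conclusion.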